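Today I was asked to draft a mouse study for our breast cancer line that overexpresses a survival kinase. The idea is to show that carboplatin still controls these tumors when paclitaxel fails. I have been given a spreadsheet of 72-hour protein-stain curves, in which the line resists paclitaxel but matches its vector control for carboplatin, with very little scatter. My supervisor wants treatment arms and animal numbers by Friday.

The animal numbers depend on carboplatin working equally well in both lines, and my only support for that is an early negative. Carboplatin kills slowly, so three-day wells may contain doomed cells that stain just like survivors. I could be building the study around a line that is many times more resistant than I assume. Low scatter only tells me the measurement repeats, and the paclitaxel result says nothing about how long carboplatin needs.

Before ordering mice, I will expose both lines for 72 and 120 hours in parallel, on three separate occasions. I need extra low doses, a baseline plate and untreated wells that are still growing at the end. At each time I will scale each line to its untreated signal and divide the kinase line's IC50 by the vector's.

A late gap that survives growth correction and shows up in colony formation would mean rethinking the carboplatin arm. Continued overlap would let us proceed. Evidence for such masking is thin, so either is possible. Friday's draft will be conditional on this check.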